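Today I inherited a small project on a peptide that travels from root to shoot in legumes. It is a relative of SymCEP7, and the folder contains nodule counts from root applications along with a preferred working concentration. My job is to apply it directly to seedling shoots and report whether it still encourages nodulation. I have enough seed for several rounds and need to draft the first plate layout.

I cannot treat the concentration in the folder as a property of the peptide, because it probably reflects how little gets into the root vasculature. SymCEP7 shows the danger. Its best root dose in Medicago, about 1 µM, suppresses and slows nodulation from the petioles. There it stimulates at 10 pM to 10 nM and looks inactive at 100 nM. Those boundaries are established for only that peptide and system, so I must measure my own.

My layout will have water and seven tenfold doses from 1 pM to 1 µM, each with about 24 plants. Four-day-old seedlings will get 10 µl on the cotyledon petioles, refilled daily for five days and kept off the agar. Shoot treatment will start at inoculation, since delay risks missing the susceptible period. The root comparison will start 48 hours earlier to allow uptake.

I will count early and at 14 days, analyse dose as categories with two-sided comparisons against water, and repeat. If nothing improves, I will go lower before blaming delivery or calling the peptide an inhibitor.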